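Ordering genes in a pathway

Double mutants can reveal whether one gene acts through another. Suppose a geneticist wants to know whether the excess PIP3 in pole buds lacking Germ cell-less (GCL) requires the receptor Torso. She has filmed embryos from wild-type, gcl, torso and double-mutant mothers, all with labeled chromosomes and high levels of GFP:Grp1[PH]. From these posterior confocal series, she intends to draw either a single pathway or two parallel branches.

The diagram is only as sound as the assay's ability to register low PIP3. Regional fluorescence is unsuitable, because polar enrichment of this reporter can survive, and even widen, after Torso is removed. A glowing double mutant could thus prompt an unwarranted second branch. The persistence might reflect other lipids, membrane folds or Torso-independent PIP3, and brightness cannot distinguish them.

The appropriate quantity is R = M/C, obtained from raw images for every segmented bud. C is the mean of the eroded bud volume, excluding the nucleus. M is the mean of the dilated volume minus the eroded volume, using pixels above 105% of average perinuclear cytoplasm. Average R within each embryo and follow it over the 300 seconds up to cycle 10 metaphase.

Make the Mann–Whitney comparisons between embryos at metaphase. The gcl excess can be visible earlier, when the torso deficit is not yet apparent. Use true wild type as the reference, since gcl heterozygotes run high.

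A double mutant that falls to the torso level supports dependence on Torso. As the assay has had little validation, confirm first that the single mutants lie on opposite sides of wild type.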